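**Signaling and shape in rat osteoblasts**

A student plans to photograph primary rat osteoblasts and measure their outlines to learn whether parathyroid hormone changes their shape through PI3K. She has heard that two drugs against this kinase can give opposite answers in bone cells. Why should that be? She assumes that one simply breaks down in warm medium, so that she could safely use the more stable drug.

The disagreement is established in mature mouse IDG-SW3 cells, where LY294002 prevents hormone-induced elongation and wortmannin does not. Its cause is unsettled. Wortmannin may decay, but LY294002 might instead act on another target, such as L-type calcium channels. Choosing the stable drug could therefore implicate the wrong protein.

For the rat cells, run these chemically unrelated inhibitors side by side, renewing the wortmannin. Verify that each suppresses phospho-Akt both early and late, and adjust the dosing until it does. Then conclude that PI3K is needed only if both prevent the shape change.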